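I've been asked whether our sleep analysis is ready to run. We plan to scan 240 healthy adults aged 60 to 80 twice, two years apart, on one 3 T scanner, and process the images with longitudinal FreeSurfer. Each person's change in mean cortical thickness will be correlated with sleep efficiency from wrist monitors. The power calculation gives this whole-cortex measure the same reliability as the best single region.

I keep returning to that last assumption: an average is being credited with the performance of its best ingredient. Telling people apart depends on how large their real differences are relative to error. Pooling many parts cancels whatever the parts don't share, and that includes real differences as well as noise. A steadier number needn't separate people any better.

Here the parts are cortical regions, and the real differences are in thinning rates. In healthy adults, averaging happens to shrink slope variance and error in roughly similar proportions. Our calculation is therefore optimistic, and we could mistake an underpowered null for evidence that sleep is unrelated to thinning.

So it isn't ready. Mean thickness should be budgeted as a typical region, or slightly better. I'll take slope variance, S, from comparable adults with at least four scans over more than four years. Error variance, E, will be half the variance of percentage differences between rescans days to weeks apart. For our schedule, reliability is S/(S + E/2). Because rankings travel badly between datasets, I'll repeat this with several source cohorts and redo the power calculation across that range.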